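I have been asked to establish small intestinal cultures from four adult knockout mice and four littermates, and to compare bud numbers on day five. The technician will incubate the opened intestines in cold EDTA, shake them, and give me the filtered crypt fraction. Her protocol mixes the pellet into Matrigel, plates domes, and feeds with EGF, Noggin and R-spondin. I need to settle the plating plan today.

Is there any reason to depart from domes? I know of one intestinal preparation where direct embedding often fails. When the adult wall left after crypt release is digested with collagenase/dispase to obtain fetal-like spheroids, the cells do much better if they are seeded in liquid on set gel, left an hour to attach, and then covered. Without that step, empty cultures can pass for differences between mice.

My material, though, is the crypt fraction released by EDTA. These crypts carry active stem cells and grow readily when mixed straight into Matrigel, so the extra step has no job to do here. Her protocol is the right one.

I will count the crypts, resuspend them in cold Matrigel at the same density for every mouse, plate domes, and let them set at 37°C before adding medium. R-spondin stays in throughout, because these organoids depend on it. On day five I will count buds blind to genotype in several wells per animal, and compare the groups with the mouse as the unit.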